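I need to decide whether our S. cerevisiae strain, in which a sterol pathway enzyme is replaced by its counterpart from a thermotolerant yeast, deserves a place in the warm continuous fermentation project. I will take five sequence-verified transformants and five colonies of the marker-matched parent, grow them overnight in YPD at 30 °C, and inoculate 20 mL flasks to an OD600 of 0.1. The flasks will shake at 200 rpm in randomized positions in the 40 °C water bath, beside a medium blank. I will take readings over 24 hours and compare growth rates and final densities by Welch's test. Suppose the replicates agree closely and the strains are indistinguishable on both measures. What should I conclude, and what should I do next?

Close agreement among five independent transformants would make it unlikely that a stray mutation is hiding a benefit. Markers are matched and bath positions randomized, so neither worries me. Sterols from the medium could in principle make the two membranes alike, but aerated S. cerevisiae takes up very little sterol. I would therefore believe the result, and use the confidence interval on the difference to say how large an advantage it excludes.

I am less sure that these flasks can stand in for the fermenter. My cells enter the bath with membranes, proteins and reserves made at 30 °C. From an OD600 of 0.1 they will manage perhaps four to six doublings, and I will fit the growth rate to the earliest of them, when that inheritance matters most. Final density may mostly reflect the sugar supplied. Cells in continuous culture are built entirely in the heat and must keep dividing there. Near its upper temperature limit, yeast can grow respectably for several generations and then slow as damage accumulates, so I risk stopping before the parent begins to fail.

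The enzyme may also simply do nothing useful here, which I think is at least as likely. A sterol profile would tell me whether the membrane has changed, but would not settle whether the strain belongs in the project. More replicates would only sharpen my view of the same first day.

I will conclude only that the replacement gives no detectable advantage during the first batch after a shift to 40 °C. I will then carry the same ten cultures on at that temperature, diluting into prewarmed YPD before they leave exponential growth, for about thirty generations, and compare rates over the last transfers. If the transformants hold their rate while the parent slows, the strain earns a fermenter trial. If they still match, I will drop it.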